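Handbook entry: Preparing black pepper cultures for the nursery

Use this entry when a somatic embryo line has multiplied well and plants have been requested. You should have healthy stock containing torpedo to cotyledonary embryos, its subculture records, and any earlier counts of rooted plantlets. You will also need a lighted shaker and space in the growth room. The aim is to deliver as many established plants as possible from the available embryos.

A quick count of rooted plantlets would wrongly pass 3% sucrose as a good conversion medium. Most embryos do root on it, but their taproots are weak, and about half the plantlets can be expected to die in soil despite a charcoal passage. Step 2 matters most.

1. Keep stocks in the dark on hormone-free Schenk and Hildebrandt (SH) medium containing 10 g/L sucrose. Glucose at 3% would hold back multiplication.
2. **Replace all sucrose with 30 g/L glucose for conversion**, in full-strength liquid SH without hormones. This builds the thick, branched taproots that let nearly every plantlet establish. Fructose gives thin roots, mixing it with glucose worsens rooting, and maltose or sorbitol gives unhealthy plantlets.
3. Bring the medium to pH 5.8, then autoclave at 121°C for 15 minutes to sterilize it.
4. Give each 250 mL flask 50 mL of medium and about 50 mg of embryos, so that batches are comparable. Shake at about 25°C with 16 hours of light daily.
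5. Renew the medium on day 15 to replenish nutrients.
6. At about day 30, plant green plantlets with stout taproots in half sand, half potting soil, as they need no further rooting. Reserve solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal for poor rooters.
7. Keep moistened clear bags over the pots for 15 days to limit wilting. Hold the room at about 25°C and 70% humidity on 16-hour days.
8. Before scaling up a line, take at least three flasks each of glucose and sucrose through hardening. The evidence covers only two similar varieties in one controlled setting. Grade taproot thickness, branching and glassiness, because root presence hides the difference.
9. Choose the higher product of conversion and survival fractions, since both losses count. Divide the plant request by that product to get the embryos required.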